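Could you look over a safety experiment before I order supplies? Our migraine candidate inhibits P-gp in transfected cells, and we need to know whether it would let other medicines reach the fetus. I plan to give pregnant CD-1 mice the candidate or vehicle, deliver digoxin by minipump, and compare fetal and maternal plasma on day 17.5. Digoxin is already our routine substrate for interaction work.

Replace digoxin with paclitaxel, and measure its protein binding. Mouse placental P-gp sits between two syncytial layers, and slim, poorly permeable digoxin seems to slip past through the gap junctions linking them. Halving activity should lift bulky, lipophilic paclitaxel's ratio by about three quarters, but digoxin's by under a fifth, inviting false reassurance.

Start near 3 µg/h subcutaneously for 48 hours and verify the plateau. Run equilibrium dialysis for both arms, then multiply each fetal-to-maternal ratio by the fetal unbound fraction over the maternal one. The mechanism remains unproven, so confirm sensitivity with a known inhibitor.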